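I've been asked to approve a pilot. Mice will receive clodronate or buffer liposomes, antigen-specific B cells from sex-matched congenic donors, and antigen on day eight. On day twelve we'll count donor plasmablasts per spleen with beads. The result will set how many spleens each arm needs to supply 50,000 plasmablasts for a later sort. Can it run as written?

Graft rejection is the obvious worry, but it's unlikely over a few days with sex-matched congenic donors.

What catches my eye is the comparison of totals with and without a depleting agent. A total absorbs all of an agent's effects, intended or otherwise. Clodronate can reduce splenic B cells wholesale, so a low plasmablast count may overstate the need for macrophages. Not every lab sees this, and a claim about priming would require checking the pool.

But we're only asking how many cells a spleen supplies. If the yield is a quarter of normal, we need four times as many spleens, whether the reason is poor priming or fewer B cells overall. Correcting for pool size would remove part of the very shortfall we must budget for.

I'll approve the absolute counts as planned, and calculate mouse numbers from each arm's yield, allowing for our usual sorting losses.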